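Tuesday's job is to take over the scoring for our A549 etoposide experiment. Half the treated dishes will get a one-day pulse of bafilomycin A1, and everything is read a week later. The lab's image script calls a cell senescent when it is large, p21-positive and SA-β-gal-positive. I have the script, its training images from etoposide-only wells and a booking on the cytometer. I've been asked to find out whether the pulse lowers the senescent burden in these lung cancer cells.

Three markers sound safe, but the script gives each one a veto. SA-β-gal depends on lysosomes, and it can stay nearly undetectable a week after bafilomycin is gone. Large, arrested cells would then be labeled nonsenescent in just the arm I care about. Deleting that condition is the most important change I can make. A bright LysoTracker image wouldn't justify keeping it, since that signal can rebound while the stain stays blank.

Here is what I'll do.

1. I'll collect and count both arms and untreated controls before the pulse, when it ends and a week afterward.
2. I'll rewrite the rule as large, p21-positive and EdU-negative following a 24-hour label. The untreated 95th percentiles will set the area and p21 thresholds.
3. Adherent cells from matching dishes will go into 70% ethanol, then propidium iodide and RNase. I'll record 10,000 or more events with logarithmic DNA scaling, rejecting doublets but keeping giant single cells.
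4. After aligning to the untreated 2C peak, I'll lock the 2C, 4C, 8C and 16C gates across samples.
5. I'll report the share of intact singlets above 4C, and that share times the cell count. Slower diploid regrowth under bafilomycin could make the share alone misleading.
6. I'll normalize secreted IL-8 and VEGF to cell number and measure death too, as IL-8 can rise with either outcome.
7. I'll keep dishes going to see whether they regrow, because polyploid cells sometimes yield dividing offspring.

I don't know that A549 will behave this way, as the evidence is mostly from a single colon line given doxorubicin. Ploidy is also only a proxy, and if etoposide parks these cells at 2C or 4C, I'll rely on imaging. SA-β-gal gets a separate column. Rough agreement in etoposide-only wells would support my new rule, and an isolated collapse after the pulse would point to the assay.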